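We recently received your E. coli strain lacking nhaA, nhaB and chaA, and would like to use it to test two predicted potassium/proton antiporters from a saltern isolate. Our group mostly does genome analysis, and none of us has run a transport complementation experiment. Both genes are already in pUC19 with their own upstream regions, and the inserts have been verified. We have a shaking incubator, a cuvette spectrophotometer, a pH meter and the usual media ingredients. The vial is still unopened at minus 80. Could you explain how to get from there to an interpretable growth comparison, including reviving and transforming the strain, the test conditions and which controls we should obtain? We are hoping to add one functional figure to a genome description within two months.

Compare each gene with empty vector at pH 8.0 without added KCl, which should take about a month. Added potassium helps the host itself tolerate alkali, and raising the pH to compensate can stop real positives growing.

1. Obtain empty pUC19, a potassium-exporting positive control, such as cloned E. coli chaA or Vibrio nhaP2, and a sodium/lithium-only antiporter, such as nhaA, to exclude rescue through trace sodium.

2. Scrape the frozen stock onto LBK agar and grow overnight at 37°C. LBK contains 10 g tryptone, 5 g yeast extract and 6.5 g KCl per litre, at pH 7. Avoid ordinary LB and NaOH because the strain is sodium sensitive. Freeze backup stocks.

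3. Make calcium chloride competent cells, heat shock with each plasmid for 45 seconds at 42°C, recover for an hour in LBK, and select with 100 µg/mL ampicillin.

4. Make ampicillin broth without KCl, adding 23.8 g HEPES free acid per litre and titrating with Tris base to pH 7.0 or 8.0. Pilot the controls: all should grow at 7.0, and only the positive at 8.0. This window may shift with the gene and broth batch, so try small steps from 7.5 to 8.5 if needed.

5. Grow three colonies per plasmid in the pH 7.0 broth to OD600 1.0 and dilute 1:100 into both broths. Shake at 37°C, read at 24 hours since rescue can be slow, and repeat on three days.

Plot OD at each pH. Growth at 8.0 where both negative controls fail supports potassium/proton antiport, provided it survives retransformation. If neither gene rescues, retest with 6.5 g/L KCl in case they need more potassium. Next try 200 mM NaCl at pH 7.5 with the nhaA control, then an inducible vector, since their native promoters may be silent in E. coli.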